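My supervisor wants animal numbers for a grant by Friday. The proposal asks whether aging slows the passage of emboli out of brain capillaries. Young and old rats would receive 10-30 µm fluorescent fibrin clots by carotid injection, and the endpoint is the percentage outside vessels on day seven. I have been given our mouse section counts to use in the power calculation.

Before calculating power, I have to be sure this percentage will have a denominator. Small fibrin clots can become undetectable in rat brain within a day, inside and outside vessels alike. The mouse counts reflect clots that linger for days. If our rats have none left, the endpoint is undefined however many animals I request.

For passage over a week, I will propose 15-25 µm polystyrene beads at a low dose, since beads themselves block vessels and cause leakage. As a planning figure, I can expect roughly half to be leaving or outside by day seven. I still need a bead pilot for between-rat variance, and the aim must say that it concerns non-degradable particles.

Fibrin gets a separate pilot, with brains taken straight after injection and at 1, 3, 6 and 24 hours. Support for such fast loss is limited, so this checks our own clots. A known number of beads in a second color will identify failed injections for exclusion. I will then power the fibrin comparison at an hour when clots are still plentiful, allowing extra animals for failures.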